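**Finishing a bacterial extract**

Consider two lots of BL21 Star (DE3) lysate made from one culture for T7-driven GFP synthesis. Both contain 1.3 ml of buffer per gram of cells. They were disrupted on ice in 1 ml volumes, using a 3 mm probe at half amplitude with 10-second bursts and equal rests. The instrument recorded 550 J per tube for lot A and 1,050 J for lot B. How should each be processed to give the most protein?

The answer follows from the dose, calculated as joules divided by milliliters of suspension. Lot A lies near the optimum for this arrangement, roughly 540 J/ml. Lot B received almost double, enough to reduce its activity. Other equipment requires its own calibration.

Bring both lots to 3 mM DTT and clarify them for 10 minutes at 12,000 × g and 4°C. Flash-freeze the supernatant of A. Give the supernatant of B a run-off incubation of 60 minutes at 37°C, clarify it again, and only then freeze it.

It is tempting to treat the lots alike, since BL21 Star is commonly said to need no run-off for T7 expression. That advice holds at optimal lysis but reverses after excessive sonication. Incubation and spinning may remove interfering material released by harsh disruption, although this mechanism is unproven.

Expect B to improve without necessarily matching A. Evidence on the extent of recovery is limited, so reserve some untreated B and divide the treated yield by the untreated yield. A value above one indicates a benefit.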